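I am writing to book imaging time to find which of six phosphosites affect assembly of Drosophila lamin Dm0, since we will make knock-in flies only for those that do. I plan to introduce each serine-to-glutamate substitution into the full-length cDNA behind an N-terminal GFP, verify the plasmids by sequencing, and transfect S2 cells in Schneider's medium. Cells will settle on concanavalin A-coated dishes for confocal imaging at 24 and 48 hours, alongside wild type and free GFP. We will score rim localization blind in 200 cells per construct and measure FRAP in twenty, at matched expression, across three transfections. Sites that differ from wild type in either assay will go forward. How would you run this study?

Because a negative result here means no fly gets made, I am mostly concerned with how an assembly-defective lamin could still look normal.

The tag seems acceptable, since N-terminal GFP leaves C-terminal processing intact and any effect is shared with wild type. Matched expression limits overexpression artefacts, and concanavalin A flattens all the cells alike. Glutamate is an imperfect mimic of phosphate, but it is a fair test if the flies will carry the same substitution.

Once translated, though, Dm0 is farnesylated at its C-terminal CaaX motif and imported into the nucleus, where that lipid helps hold it at the inner membrane. A mutant that polymerizes poorly can therefore still form a convincing rim. Free GFP cannot reveal this, because it has no membrane anchor.

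Would FRAP catch what the rim score misses? It should catch a severe defect, since unassembled lamin can diffuse along the membrane. However, S2 cells already contain a lamina of wild-type Dm0. The mutant can pair with that protein or attach to the existing network, becoming nearly immobile even if it could never build filaments alone. Wild-type lamin also exchanges slowly, so a moderate weakening may not show within a short recording. Both assays could thus pass a site that would matter in a homozygous knock-in.

I think false negatives are a substantial risk, although I cannot say which sites would be affected. I would book the imaging with two additions. First, run wild type and all six mutants in parallel with the CaaX cysteine changed to serine, so that rim association and mobility depend on protein contacts. Compare these only with the anchorless wild type, which will itself be more nucleoplasmic. Second, deplete endogenous Dm0 using double-stranded RNA against untranslated regions absent from your constructs, allowing several days and confirming the loss by blot. Advance any site that differs from its matched wild type in either series.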